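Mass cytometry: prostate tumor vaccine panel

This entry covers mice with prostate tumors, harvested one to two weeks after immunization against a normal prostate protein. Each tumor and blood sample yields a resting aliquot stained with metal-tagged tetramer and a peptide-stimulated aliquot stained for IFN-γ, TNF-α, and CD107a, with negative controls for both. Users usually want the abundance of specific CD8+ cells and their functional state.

A quick IFN-γ-to-tetramer quotient can overstate function, because weakly binding tumor cells may miss the stain yet answer concentrated peptide.

1. Show both background-subtracted frequencies, since neither is the total.
2. Compute tetramer frequency over IFN-γ frequency. Values under one in tumor, with blood near one, point to missed cells. Measure this every time, as no correction factor is established.
3. Compare responders' IFN-γ signal, TNF-α, and CD107a between tissues, because feeble producers still score positive.
4. Titrate peptide tenfold and normalize to each top-dose plateau, because saturation hides poor sensitivity.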